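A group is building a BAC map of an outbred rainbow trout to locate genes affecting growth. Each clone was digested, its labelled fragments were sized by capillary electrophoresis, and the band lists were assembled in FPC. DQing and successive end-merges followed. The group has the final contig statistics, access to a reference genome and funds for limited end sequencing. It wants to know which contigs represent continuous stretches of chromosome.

A quick audit of the weakest merges would pass false joins made before merging began. The reason follows from how contigs form.

FPC joins clones whose shared bands are unlikely to match by chance. Duplicated regions produce truly matching bands, so clones from different loci can earn excellent scores.

Their flanking bands still differ. Forced into one consensus, many clones fit badly and are labelled questionable (Q).

The DQer responds by tightening the cutoff, which an excellent score still passes. The join and its Q clones therefore persist, often even at 1e-60.

This suggests a statistic for each final contig: f = Q clones / all clones. Inspect in descending order, beginning with f above about 0.2 and discounting tiny contigs with one Q.

Poor fingerprints also raise f, so the verdict needs independent positions. Align repeat-masked end pairs from along the contig, and split when at least two clones map unambiguously to one chromosome and two to another. Allelic clones will share an interval.

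The value 0.2 cannot be derived, and results differ among maps. Calibrate it by comparing confirmation rates against randomly chosen low-Q contigs.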